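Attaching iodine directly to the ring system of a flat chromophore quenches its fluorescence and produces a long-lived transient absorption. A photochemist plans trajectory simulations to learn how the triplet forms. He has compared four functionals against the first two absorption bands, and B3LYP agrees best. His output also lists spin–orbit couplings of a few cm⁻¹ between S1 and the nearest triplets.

**Why are the couplings so small despite the iodine?**

The states he has examined are all ππ*. Large spin–orbit coupling (SOC) arises between states that differ by perpendicular p orbitals on the same iodine. Excitations out of its in-plane lone pair (nπ*) meet that condition, reaching hundreds of cm⁻¹ or more, but lie some 2 eV above S1.

**Why might his best functional be the wrong choice?**

Absorption bands do not test these dark charge-transfer states. With little exact exchange, B3LYP can underestimate them by more than 1 eV. Since mixing follows (SOC/gap)², a gap half as wide gives about quadruple the mixing.

**How should he proceed?**

He should request about ten singlets and ten triplets from ADC(2), and more until the nπ* and C–I σ* states emerge. He then compares functionals by orbital character, including some with about 50% exact exchange, and drops those that put these states much too low, even at the cost of a worse S1. The strongly coupled upper states belong in the trajectories. The effect on crossing times is not established, and running two functionals would let him gauge it.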